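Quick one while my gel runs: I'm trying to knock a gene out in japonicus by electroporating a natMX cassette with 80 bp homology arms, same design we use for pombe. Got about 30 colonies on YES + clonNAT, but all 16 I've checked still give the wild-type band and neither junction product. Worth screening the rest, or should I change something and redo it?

I'd redo it with longer arms. The 80 bp design that works in pombe is much less reliable in japonicus, and your colonies most likely carry the cassette somewhere else. Zero out of 16 doesn't exclude a rare correct clone, so run the remaining 14 as three or four pools with one junction PCR, but order the new primers today.

Aim for about 1 kb of homology on each side, with 500 bp as a minimum. Join the flanks to natMX by fusion PCR or Gibson assembly, then amplify or cut out the linear fragment. Use 1 to 2 µg, well desalted, with log-phase cells and your current electroporation settings. Let them recover overnight in YES before plating on 100 µg/mL clonNAT, and include a no-DNA control.

Meanwhile, restreak a few of the current colonies on fresh clonNAT beside the parent. Strong growth with no growth of the parent fits ectopic integration. If they fail to regrow, they were background or unstable transformants, so restreak before screening next time. If the parent grows too, remake the plates. Should your template have been a plasmid that can replicate in fission yeast, remove it with DpnI and gel purification.

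For the next screen, put the outer primers beyond the new arms, check both junctions, and confirm loss of the ORF with an internal pair. Pick small, late colonies as well as large ones, because a sick deletion is easily overlooked.

If long arms still give only wild type across 30 or so stable clones, suspect that the gene is essential. Check the pombe orthologue on PomBase now, though essentiality doesn't always carry over. A parallel knockout of a known dispensable gene will separate a technical problem from a biological one. The fallback is to delete one copy in a diploid and dissect spores, or to make a conditional allele.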